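Antibody staining of oat sections is meant to map xylan, a cell-wall polysaccharide. Some layers stay nearly dark even after an enzyme trims away obstructing sugars, yet alkali reveals their xylan, probably by removing acetyl groups.

Fluorescent DNA probes are meant to locate sequences in nuclei. In a liverwort lamina mutant, routine formaldehyde fixation can erase the signal from an abundant repeat that lighter fixation reveals, possibly because crosslinks impede the probe. Each method can miss a plentiful target for want of a way in.

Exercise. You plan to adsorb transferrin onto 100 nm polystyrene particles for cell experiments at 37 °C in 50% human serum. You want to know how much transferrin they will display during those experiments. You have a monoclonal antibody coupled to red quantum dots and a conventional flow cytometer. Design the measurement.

Solution. The target will sit among other molecules, and these can shut a probe out without displacing anything. Transferrin is our xylan or DNA repeat, and the likely barrier is a soft corona of weakly attached serum proteins. A measurement in buffer would omit the barrier and overstate the display. Unlike the plant scientists, we must keep our barrier, because it will be present when the particles meet cells.

Expect 50% serum to give just 5–20% of the buffer fluorescence, even with free transferrin removed and the coat intact.

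Begin near 10¹² particles/mL, since these particles are reliably detected only in crowds, and keep concentration, flow and gain constant. Titrate the probe in buffer and in depleted serum for an hour at 37 °C, read unwashed, and compare plateaus. Include two reordered samples: serum, wash, then label in buffer; and label, wash, then read in serum. Full signal in the first excludes protein loss, and in the second excludes quenching. With both satisfied and depletion confirmed, report the serum plateau as your estimate of antibody-accessible transferrin.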